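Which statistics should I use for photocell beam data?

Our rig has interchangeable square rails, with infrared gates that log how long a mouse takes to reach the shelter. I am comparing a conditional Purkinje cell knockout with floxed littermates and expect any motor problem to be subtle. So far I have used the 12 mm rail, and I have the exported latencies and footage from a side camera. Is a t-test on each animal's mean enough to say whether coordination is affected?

Best answer: That would test speed alone. A mildly impaired mouse can sometimes haul itself along on its belly about as fast as a littermate walks, and the gates cannot tell them apart. Your most useful step is to score how each animal got across.

1. Add rails, for example 10, 8 and 5 mm, and pilot with controls to confirm that they range from easy to difficult. A deficit may show only on the middle sizes or only on the thinnest.

2. Train for two days, then film three runs per rail, widest first, with the belly and hindlimbs in view.

3. Fix your definitions, hide the genotypes and label every run. A walk has the belly clear and paws stepping on top. A crawl involves belly dragging or clasping the sides. A fall, jump or slip needing rescue is a failure.

4. Calculate walking success as walked runs divided by all attempts, including failures. At each width, count the mice that did and did not walk most runs, and compare genotypes with Fisher's exact test. With four widths, use 0.05/4 = 0.0125.

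5. Report times and hindlimb slips over a fixed central stretch, such as 70 cm, by crossing style. Clasping might reduce opportunities to slip, and keeping only walks can discard your worst affected mice.

6. Check whether weight or weakness on a hanging wire explains any crawling. Then seek confirmation on a horizontal ladder, examining short steps, interlimb coordination and timing. Irregularity is CV2, the mean of 2|b − a|/(a + b) over consecutive step times a and b.

More crawling with similar latencies supports a masked deficit. Report no detected impairment only if style, failures, slips and times are all similar on challenging rails.

The evidence for masking comes from one line, and labs differ, so compare crawled and walked latencies on the same rail in your own animals.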